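Can a convincing mutant still be partly functional? I have been reading about a mouse gene trap, an insertion meant to shut down Sema6a. It badly disturbs one retinal cell type, yet spares another that full deletion affects. The trap probably retains some function, perhaps through splicing around the insertion. What I take from this is that a partial loss can look complete until it meets a process that needs very little.

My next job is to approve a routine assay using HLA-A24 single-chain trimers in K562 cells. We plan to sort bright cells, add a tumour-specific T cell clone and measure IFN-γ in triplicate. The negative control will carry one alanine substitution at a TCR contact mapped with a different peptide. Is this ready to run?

Again a modest lesion is standing in for absence, and whatever survives could satisfy an undemanding responder. The alanine is my gene trap, and the clone may be my spared cell type. If so, the baseline will read high, and I will call part of the response TCR-independent.

For A24 this is only a suspicion. In HLA-A2 trimers, though, the hotspot mutation K66A leaves hepatitis B-specific CTL responsive and can reduce display of another tethered peptide complex, while V152E silences those CTL and an unrelated TCR. I can't assume that transfers between alleles. Before approving, I will screen glutamate at 152 alongside other helix changes in the cognate trimer. I will keep only a mutant whose CD107a, IFN-γ and TNF responses match untransfected cells at high, wild-type surface density.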